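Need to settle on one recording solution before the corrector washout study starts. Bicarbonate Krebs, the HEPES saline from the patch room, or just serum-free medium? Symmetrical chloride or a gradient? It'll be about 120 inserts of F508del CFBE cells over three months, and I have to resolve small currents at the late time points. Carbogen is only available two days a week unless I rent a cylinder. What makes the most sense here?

I'd rent the cylinder and use phosphate-containing bicarbonate Krebs with a chloride gradient, so gas days don't dictate your time points.

1. Make the basolateral solution with (in mM) 115 NaCl, 25 NaHCO3, 2.4 K2HPO4, 0.4 KH2PO4, 1.2 CaCl2, 1.2 MgCl2 and 10 glucose, gassed at 37°C.
2. Apically, replace NaCl with sodium gluconate to enlarge small currents, raising calcium to 4 mM to offset binding. Add calcium last and check for precipitate.
3. Use 3 M KCl agar bridges and measure CFTRinh-172-sensitive current against time-matched vehicle inserts, since gradients also drive leak.

If renting isn't possible, use HEPES saline throughout with the same gradient and phosphate. Patch salines often omit phosphate, and corrected F508del currents can fall without it. Keep apical sodium either way, since phosphate needs it to help. Skip medium, which makes a gradient awkward. Pilot your latest time point before committing all 120 inserts.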